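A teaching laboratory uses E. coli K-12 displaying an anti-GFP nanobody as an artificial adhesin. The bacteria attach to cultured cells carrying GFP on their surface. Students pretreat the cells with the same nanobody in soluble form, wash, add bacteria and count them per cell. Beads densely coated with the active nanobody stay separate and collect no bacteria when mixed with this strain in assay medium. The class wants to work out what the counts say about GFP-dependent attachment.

Write the untreated count as B + L, where B is background and L is ligand-dependent attachment. Covering a fraction f of the ligand gives roughly B + (1 − f)L + S, where S is attachment to the blocker itself.

With a self-associating domain, S might cancel the loss fL, which would call for a different blocker sharing the ligand and for clump scoring. The beads show that this nanobody holds neither itself nor the bacteria, so S is negligible.

The usual subtraction therefore works. Untreated minus treated counts estimates fL, approaching L at saturation.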